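A mouse given only DMSO and polyethylene glycol, the solvents used to carry a poorly soluble drug, is already being treated. The mixture can curb bacterial growth and inflammation. With less disease left to relieve, an effective anti-infective drug shows little advantage over its solvent.

Malaria parasites can be engineered to lose a transport protein when a drug is withdrawn. Those kept on the drug may already transport poorly, possibly because they never make the normal amount, so withdrawal appears harmless. In both cases the reference group has travelled partway towards the treated one.

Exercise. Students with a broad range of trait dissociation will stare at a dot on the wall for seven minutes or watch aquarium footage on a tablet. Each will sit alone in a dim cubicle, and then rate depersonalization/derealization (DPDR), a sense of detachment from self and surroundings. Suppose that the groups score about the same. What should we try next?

Solution. The only reference is another intervention. When two interventions act in the same direction, comparing them removes whatever they share, so equal scores could mean that both work.

The footage occupies the position of the solvent, or of the parasites kept on the drug. If it causes detachment, we could discard a good induction. Saline and unmodified parasites expose the problem in those fields, but idle sitting might itself turn into staring, so our extra group needs something to do.

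Passive nature viewing, alone in dim light, raises DPDR at average and high trait levels. Suspect the aquarium footage of this before lengthening the staring. Add a group that reads a factual article on the tablet, with the same cubicle, lighting and duration. On limited evidence, reading leaves DPDR fairly steady while still increasing absorption. Rate both before and after. If the suspicion is right, DPDR should climb with the footage and change little with reading.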